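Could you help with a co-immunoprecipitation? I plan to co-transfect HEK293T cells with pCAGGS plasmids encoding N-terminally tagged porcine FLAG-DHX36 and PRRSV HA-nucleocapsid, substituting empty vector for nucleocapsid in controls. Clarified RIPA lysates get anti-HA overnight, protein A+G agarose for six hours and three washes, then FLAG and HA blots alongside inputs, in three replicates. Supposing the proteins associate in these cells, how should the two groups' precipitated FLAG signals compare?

The HA-nucleocapsid precipitates should show a clear FLAG-DHX36 band at roughly 115 kDa, while the empty-vector precipitates show little or none. Anti-HA captures nucleocapsid and brings associated DHX36 with it, whereas the control has no bait and retains only what sticks to antibody or beads. FLAG should be comparable in both inputs, with HA-nucleocapsid, at roughly 15 kDa, appearing only in the nucleocapsid group.

Could tagging and overexpression produce an association that wouldn't occur during infection? High concentrations can favour weak binding, which would matter if you went on to make a claim about native proteins in pig macrophages. Your question, though, supposes an association in these transfected cells, and that is what the experiment measures. The short tags have no particular affinity for each other, and any stickiness from abundant FLAG-DHX36 is shared by the control, so neither changes the comparison.

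Expect substantially more precipitated FLAG with HA-nucleocapsid than with empty vector across your three replicates.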